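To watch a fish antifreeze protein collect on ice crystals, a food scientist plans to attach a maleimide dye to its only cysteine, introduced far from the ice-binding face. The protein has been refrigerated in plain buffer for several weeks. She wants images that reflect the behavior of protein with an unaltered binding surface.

Maleimide reacts quickly with thiols and slowly with amines. Storage can pair thiols into dimers, some of which withstand TCEP. Prolonged labeling then yields lysine-bound dye, possibly on protein that still binds ice, so brightness proves little.

It follows that she must establish reduction first. Whether this protein resists TCEP is unknown, so she should try 10 mM DTT for 30 minutes and confirm monomer on a nonreducing gel. She should then desalt thoroughly, immediately add fivefold dye for two hours at pH 7.4, and verify cysteine-only attachment by peptide mapping.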